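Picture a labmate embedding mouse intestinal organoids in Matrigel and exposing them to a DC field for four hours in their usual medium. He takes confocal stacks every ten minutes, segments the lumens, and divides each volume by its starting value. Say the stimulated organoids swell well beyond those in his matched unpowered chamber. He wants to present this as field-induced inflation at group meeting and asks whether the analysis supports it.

His analysis supports that conclusion. The preparation in which field experiments call for special handling is the MDCK-II dome, a blister in a flat monolayer. Those domes deflate while the sheet around them migrates toward the cathode, and they inflate where a PI3K inhibitor stalls the migration. Reading their shrinkage as outward transport would be a mistake.

He is working with mouse intestinal organoids in gel, which inflate in a field without any treatment to stall migration. Ordinary drug-free measurement is the right approach for them.

The rest of his design fits the question. Dividing by starting volume puts large and small organoids on a common scale, and the unpowered chamber accounts for swelling that would have occurred over those four hours anyway.

For group meeting, he should plot normalized lumen volume against time for both groups, mark when the current was on, and give the field strength. He can present the difference as field-induced inflation, just as he intended.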